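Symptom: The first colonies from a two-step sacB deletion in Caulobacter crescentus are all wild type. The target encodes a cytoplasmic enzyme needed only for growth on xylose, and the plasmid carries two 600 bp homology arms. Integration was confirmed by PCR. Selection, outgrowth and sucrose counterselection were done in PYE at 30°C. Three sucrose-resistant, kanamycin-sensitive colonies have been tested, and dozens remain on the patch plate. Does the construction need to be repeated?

These colonies arise when a second crossover removes the integrated plasmid. Crossing over in the arm used for integration restores the wild type, while crossing over in the other leaves the deletion. With equal arms and a harmless mutation, each outcome has a probability near one half, so three wild types in a row occur about one time in eight.

Sometimes the medium prevents recovery of a mutant. Depletion strains for the periplasmic glucan synthase OpgH can fail to emerge in low-osmolarity PYE and should be built in M2G with inducer. Other envelope or osmotic homeostasis genes deserve similar caution. This target, however, is a cytoplasmic enzyme for using a sugar that cells on PYE do not need.

Remedy: Stay with PYE and continue screening.

1. Test about 24 of the remaining patches with primers outside the homology arms, including a wild-type control.
2. Streak a clone with the shorter product to single colonies.
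3. Confirm the deletion junction by sequencing.

Expect roughly half of the patches to carry the deletion.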